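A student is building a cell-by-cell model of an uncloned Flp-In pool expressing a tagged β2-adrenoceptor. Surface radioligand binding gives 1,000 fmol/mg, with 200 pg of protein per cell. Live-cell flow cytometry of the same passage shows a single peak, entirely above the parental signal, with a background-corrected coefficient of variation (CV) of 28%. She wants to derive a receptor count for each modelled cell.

The usual approach puts a narrow distribution around the bulk mean. Its flaw is that binding sums over cells, hiding the negative and very bright cells that some receptors produce in resistant pools. Here, however, cytometry shows one tight positive peak, so the approach holds.

One fmol/mg equals 0.602 receptors per picogram, making the mean 0.602 × 1,000 × 200, about 120,000. A lognormal has CV² = exp(σ²) − 1 and mean exp(μ + σ²/2). Solving gives σ = 0.275 and μ = 11.66. She can draw every cell from this distribution.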